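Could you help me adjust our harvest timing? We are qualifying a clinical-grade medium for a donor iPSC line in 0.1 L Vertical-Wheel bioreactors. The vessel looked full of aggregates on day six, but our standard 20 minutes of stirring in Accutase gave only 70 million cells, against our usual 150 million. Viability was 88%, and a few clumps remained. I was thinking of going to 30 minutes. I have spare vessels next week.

Hold off on the extra ten minutes. Clumps can persist while other cells are bursting, and burst cells drop out of the viability calculation. You could be losing half the culture at 88%.

First, establish what grew. Run spare vessels in both media, and take 3 mL from each well-mixed culture before settling. Note the volume left. Digest each pellet in a tube with 1 mL Accutase at 37°C for 20 minutes, with a flick every five minutes and one final trituration. Count in triplicate and correct for the threefold concentration.

Second, harvest unchanged. Percent recovery is 100 × total harvested cells / (pre-harvest cells/mL × volume left). Replicates in your old medium define the passing range.

Third, interpret the result. Normal recovery means fewer cells grew. Low recovery despite equal enzyme exposure suggests that the new medium leaves cells more sensitive to shear. This is a working hypothesis with untested remedies, so compare lower speeds, gentle digestion outside the vessel, and several Pluronic concentrations during growth.

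Finally, retain your old medium until one option sustains recovery, fold expansion and morphology over at least three serial vessel passages.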